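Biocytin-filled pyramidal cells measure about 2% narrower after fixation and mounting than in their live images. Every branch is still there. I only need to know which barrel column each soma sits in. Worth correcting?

No, it isn't worth correcting. A 2% change is about 6 µm across a 300 µm barrel, which is less than a soma's width and smaller than the uncertainty in drawing the barrel's edge. If you see the barrels in the same fixed tissue, they have shrunk along with the cells, so the assignment doesn't change anyway.

Just assign each soma against the barrel outlines in layer 4, using cytochrome oxidase, VGLUT2 or your live image of the slice. For cells above or below layer 4, project along the radial axis, using the apical dendrite as a guide. Score any that fall over a septum or right on an edge as septal or borderline, and note in your methods that you didn't correct for shrinkage.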